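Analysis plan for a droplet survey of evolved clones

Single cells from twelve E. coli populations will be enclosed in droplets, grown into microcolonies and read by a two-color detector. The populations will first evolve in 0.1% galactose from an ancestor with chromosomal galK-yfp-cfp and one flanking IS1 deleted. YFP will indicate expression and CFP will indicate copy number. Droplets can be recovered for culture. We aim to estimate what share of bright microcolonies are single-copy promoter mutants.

Droplets with high YFP and ancestral CFP arise by more than one route. Promoter mutations raise output per copy, and in this strain and medium galK also amplifies without any rise in CFP. The IS1 deletion sharply reduces amplification but does not abolish it. Detector gates will therefore define candidates only.

Classification will rest on galK qPCR. We will recover a random sample of candidates, streak them, and pair each with an ancestral-looking sibling from its population. Genomic DNA will come from overnight cultures in the evolution medium. We will assay galK and a reference outside the amplified region in three technical replicates, alongside the single-copy ancestor.

A genomic dilution series will give each efficiency as E = 10^(−1/slope), from Ct plotted against log10 input. Dosage will be the Pfaffl ratio, E_galK^ΔCt_galK / E_ref^ΔCt_ref, with ΔCt defined as ancestor minus candidate. Dosage above both sibling and ancestor will be scored as amplification and trigger retesting of all clones recovered from that gate.

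We will sequence every sampled promoter. The reported share will be the gate's fraction of bright droplets multiplied by the fraction of its sampled clones having both ancestral dosage and a promoter mutation.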